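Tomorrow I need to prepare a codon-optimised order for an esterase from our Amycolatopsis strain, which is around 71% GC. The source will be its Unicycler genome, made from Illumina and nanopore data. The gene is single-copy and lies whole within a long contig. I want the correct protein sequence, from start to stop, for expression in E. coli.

Does the high GC change anything? It would if I were declaring genes missing, since short-read-first hybrids above about 70% can lose entire clusters. With results varying between labs, I would then check this strain by assembling its long reads separately. But my gene is already there, and its single-copy sequence comes from accurate Illumina reads. That is just what I need for a gene model. I will confirm the start codon against homologues, translate the hybrid's sequence, optimise the codons and place the order.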